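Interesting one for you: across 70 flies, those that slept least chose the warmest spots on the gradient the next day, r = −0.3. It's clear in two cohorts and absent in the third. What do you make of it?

I'd call it a plausible, modest association that deserves one proper replication, and the third cohort doesn't worry me much. With 70 flies, r = −0.3 gives p of about 0.01 and a 95% interval of roughly −0.50 to −0.07. Cohorts of about 23 would detect a true effect that size only around 30% of the time, so one blank is expected.

First plot the points colored by cohort, then fit preference against sleep with cohort as a factor. Pooling can create a correlation from differences between batches. Check that it survives a rank correlation, and test the sleep by cohort interaction before trying to explain the odd one out. Be more skeptical if this was one of many comparisons.

If it holds, I'd consider these explanations:

- Activity could drive both measures. Restless flies score as short sleepers and may be less likely to linger at the cold end, where walking slows. See whether the slope survives adjusting for waking activity and removing cold-stalled flies.
- Timing could link them. Preference rises through the day, so test order or differences in circadian phase could matter. Add test time to the model.
- Sex or mating status could be mixed. Mated females sleep less by day than virgins or males, so compare like with like, and examine day and night sleep separately.
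- Sleep loss could itself make flies seek warmth. That's the interesting possibility, but a correlation can't establish it.

The quickest informative follow-up is to deprive flies of sleep for the 12 h night and test them the next morning, blind and interleaved with rested siblings, about 40 per group. Include flies shaken equally during their active hours as a stress control, and some allowed recovery sleep. A warm shift that reverses with recovery would support causation.

A couple of hours of sleep in the queue can erase the shift, so stagger the end of deprivation and keep trials short. A lone fly usually settles in about three minutes, and one reading then lets you test 24 to 30 in two hours. Check that timing on your rig against readings at 10 and 20 minutes.

If deprivation does nothing, you may have a stable individual trait. Measure both twice in 100 to 150 fresh flies, with the analysis fixed beforehand.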